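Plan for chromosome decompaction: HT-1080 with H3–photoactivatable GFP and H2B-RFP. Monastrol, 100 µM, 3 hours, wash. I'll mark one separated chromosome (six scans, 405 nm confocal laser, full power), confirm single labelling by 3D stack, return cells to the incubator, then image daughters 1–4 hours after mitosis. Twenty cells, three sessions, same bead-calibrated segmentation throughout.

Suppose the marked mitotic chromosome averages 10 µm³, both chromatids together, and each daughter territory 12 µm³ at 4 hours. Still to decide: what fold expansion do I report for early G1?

Let's draw the marked chromosome as two sister chromatids totalling 10 µm³. At anaphase one goes to each daughter, so each territory descends from about 5 µm³ of mitotic material. Four hours later we should still be in G1, before replication adds DNA, and most labelled H3 will have stayed on its chromatin. We can therefore compare one chromatid with one territory.

Now, could we have injured the chromosome while marking it? Six full-power scans at 405 nm can cause photochemical damage, and damaged chromatin can relax. However, DNA itself absorbs very little at that wavelength, and we have added no sensitiser such as Hoechst or BrdU. For injury to explain the result, it would have to more than double the volume of a whole chromosome and keep it there for hours, in cells that go on to divide. Damage-induced relaxation is typically local and transient, whereas decondensation is what chromosomes normally do after mitosis. We can't claim zero damage, but it is unlikely to drive this number.

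We should also consider optical blur, which inflates a thin chromosome proportionally more than a larger territory. Bead calibration and consistent segmentation limit that error without abolishing it. To turn the expansion into no change, we would need a more than twofold relative bias, in the opposite direction to what blur usually produces. It is a reason to avoid excess precision and describe these as segmented volumes.

So we divide 12 by 5 and report about 2.4-fold expansion per chromatid at 4 hours after mitosis. Equivalently, the two daughter territories total 24 µm³ against the original 10 µm³. Dividing 12 by 10 would compare one copy with two. For the final figure, we sum the daughters, divide by their own mother chromosome and summarise those twenty ratios.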